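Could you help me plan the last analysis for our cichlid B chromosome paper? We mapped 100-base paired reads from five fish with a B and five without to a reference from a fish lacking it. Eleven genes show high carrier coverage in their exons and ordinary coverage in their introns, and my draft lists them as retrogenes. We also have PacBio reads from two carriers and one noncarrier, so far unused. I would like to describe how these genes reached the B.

Profiles like yours arise because B-derived reads can only land on similar sequence in the ordinary chromosomes. A retrocopy supplies no intron reads, while an old complete duplicate may supply intron reads too divergent to align. Both raise only the exons, so hold off on the retrogene label and use your PacBio data.

1. Align the long reads with NGM-LR and normalize each fish by its genome-wide mean depth. If carriers now show excess across introns too, with far more variants there than in exons, the copy is complete.

2. Separately, run candidate reads, clipped and unmapped ones included, through a splice-aware aligner such as GMAP. Direct exon-to-exon joins support a retrocopy. Do this even for genes with no excess in step 1, since standard genomic settings can lose retrocopy reads.

3. Require each structure to explain all the alignments and appear in both carriers. List unresolved genes as having amplified exons, with either origin possible.

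Both errors are known from fish examples, but their frequency is unmeasured, so test all eleven genes individually.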